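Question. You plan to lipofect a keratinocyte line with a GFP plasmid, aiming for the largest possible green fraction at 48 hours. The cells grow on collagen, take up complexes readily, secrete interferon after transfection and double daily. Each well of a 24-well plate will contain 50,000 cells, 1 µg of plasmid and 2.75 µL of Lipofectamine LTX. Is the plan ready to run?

Model answer. One generous input level has been chosen with nothing gentler beside it. Yield often peaks at moderate drive, because forcing a process also feeds competing ones. In gold-assisted etching of ultrathin silicon, ample peroxide gives slits instead of round pores, probably by sustaining sideways etching.

Here the drive is plasmid, and the possible competitor is the defence signalled by interferon. The plan may therefore sacrifice green cells, and the shortfall would be blamed on delivery.

In PC-3 prostate cells, the standard dose is well past the optimum: a tenth as much DNA with unchanged lipid gives substantially more positives, probably by provoking DNA sensors less. For keratinocytes this is only a suspicion, so run a pilot. Compare 1, 0.5, 0.25, 0.1 and 0.05 µg in triplicate, all with 2.75 µL of lipid and no carrier DNA. Measure green fraction and viability, then adopt the lowest dose on the plateau.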